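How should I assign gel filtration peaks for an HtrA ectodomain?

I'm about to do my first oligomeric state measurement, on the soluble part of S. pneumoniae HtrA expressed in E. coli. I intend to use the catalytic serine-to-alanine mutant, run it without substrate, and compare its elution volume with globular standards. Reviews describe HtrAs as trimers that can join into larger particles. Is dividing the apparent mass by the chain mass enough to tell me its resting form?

A quick assignment would probably credit the resting enzyme with a hexamer that belongs to your mutant. The S234A ectodomain gives hexamer and monomer peaks without added substrate, whereas the wild type elutes as a monomer. Trimers are the right starting expectation for human and Gram-negative HtrAs, but you shouldn't assume one for a Gram-positive ectodomain.

The essential change is to include the active protein.

1. Purify the wild type and S234A with identical boundaries and tags. The wild type is only weakly active in vitro and survives purification. Confirm that it is intact and cleaves a substrate such as beta-casein. Keep the whole ectodomain, because the isolated protease domain stays monomeric even with the mutation.

2. Run both on the same calibrated column, in the same buffer, at matched loads spanning the concentrations you will use. This exposes a mismatch that repeating the mutant alone never could.

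3. Collect and reinject each peak to find out whether one species turns into the other.

4. Resolve uncertain masses by light scattering or analytical ultracentrifugation. Shape affects elution, so simple division can give the wrong subunit count.

5. If an earlier peak appears only in the mutant and you want to investigate, search it for bound peptides by mass spectrometry. Strip and refold the mutant, then size it before and after adding substrate back. Captured E. coli peptides are one possible cause, and changed coupling between domains is another, but neither has been demonstrated. Stripping may or may not bring back wild-type behavior, so keep the real wild type as your reference.

Your answer will describe the soluble construct and won't settle what the anchored protein does in a cell. Where the traces match, you can use the mutant for assembly work under those conditions. Where they don't, report the wild type's state as the resting form.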